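A filter can spoil concentrated baculovirus, an insect virus used to carry protein into cells. Gene delivery stays nearly normal while protein delivery drops, probably because the loose envelope shears and spills its cargo.

In leaves prepared for antibody staining, detergent can remove the actin regulator ARP2/3 despite aldehyde fixation, which probably secures it too slowly or incompletely. In each case, handling costs the sample a loosely held part while the rest looks sound.

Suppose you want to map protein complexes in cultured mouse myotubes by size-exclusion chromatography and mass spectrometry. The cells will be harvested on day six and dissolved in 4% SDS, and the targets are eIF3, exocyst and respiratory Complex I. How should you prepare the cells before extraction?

The parts match as follows.

| Case | Disruptive step | What may go | False impression |
|---|---|---|---|
| Baculovirus | Filtration | Free cargo | Little was packaged |
| Leaf | Detergent | Unanchored ARP2/3 | Little was present |
| Myotube | SDS | Unlinked subunits | Little was assembled |

You need crosslinking, but success in one compartment doesn't establish it in another. In human cells, 6% formaldehyde for 30 minutes preserves eIF3 and exocyst, yet matrix-facing Complex I runs mostly as monomers, probably because it is underlinked. Suspect this in myotubes too.

Titrate formaldehyde by immunoblot until tubulin is mostly larger than dimers and GAPDH mostly no larger than tetramers. These report only on the cytosol, so blot Complex I as well. Extract at no more than 37 °C, separate in 0.2% SDS, and compare with a native run. Although an extra crosslinker rescues the leaf staining, such rescue is untested here. If Complex I is intact only natively, use those data.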